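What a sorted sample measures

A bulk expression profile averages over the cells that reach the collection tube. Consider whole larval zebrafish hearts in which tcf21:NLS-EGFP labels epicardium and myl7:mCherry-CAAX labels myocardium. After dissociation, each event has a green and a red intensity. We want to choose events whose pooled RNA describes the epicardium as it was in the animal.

Begin with V ventricular and O outflow tract epicardial cells. Given equal recovery, the outflow tract supplies O/(O+V) of the green population.

Now let a fraction f of the ventricular cells carry enough weak mCherry to cross the red threshold. Demanding red negativity leaves (1−f)V of them. If outflow tract cells pass, their share becomes O/[O+(1−f)V].

For illustration, V = 80, O = 20 and f = 0.5 would turn one fifth into one third. A color boundary has thus selected by anatomy, and markers common to both regions cannot expose it.

The remedy is to bring the excluded fraction toward zero, provided those events really are epicardial. Dissociation erases position, so examine intact, age-matched hearts in single confocal sections sensitive to dim red. Count both color classes in each region to estimate V, O and f. Where double-positive cells lie in the epicardium, retain them among live, green singlets, with thresholds set from unlabeled and single-color controls. Test for doublets by comparing sorted and imaged proportions and checking sarcomeric transcripts.

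No general value of f is established. The evidence concerns this pair at 96 hours, so measure your own material.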